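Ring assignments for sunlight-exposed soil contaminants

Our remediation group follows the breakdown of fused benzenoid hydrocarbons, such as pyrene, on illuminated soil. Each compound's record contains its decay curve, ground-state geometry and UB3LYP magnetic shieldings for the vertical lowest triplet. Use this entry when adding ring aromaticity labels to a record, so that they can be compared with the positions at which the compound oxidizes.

1. Never enter a weakly positive ring as antiaromatic from UB3LYP alone. For small acene triplets, its NICS(1)zz index runs around 10–30 ppm above full π-space CASSCF, enough to mislabel a nonaromatic ring despite a good ⟨S²⟩.
2. Obtain state-optimized CASSCF shieldings where affordable, because they include nondynamic correlation. Use gauge-including atomic orbitals, the recorded geometry and every valence π electron and orbital. Fourteen in fourteen is practical with 6-311G(d). Check symmetry and configurations, since states can be misordered.
3. Otherwise, add UHF shieldings with the geometry and basis used for UB3LYP, because their errors usually oppose each other.
4. Record NICS(1)zz = −σzz, the negated perpendicular shielding 1 Å above each ring center. Keep only the orbital part, so that states are comparable. Clearly positive is antiaromatic, clearly negative is aromatic, and near zero is nonaromatic.
5. For paired calculations, accept shared labels. Enter modest values spanning zero as probably nonaromatic, retaining both.
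6. Apply no standard offset, since evidence for larger or nonlinear compounds is lacking. Check that supposedly nonaromatic rings also have small isotropic NICS(0) and NICS(1).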